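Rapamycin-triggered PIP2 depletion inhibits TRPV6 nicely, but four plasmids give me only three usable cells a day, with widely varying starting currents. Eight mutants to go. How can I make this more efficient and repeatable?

I'd put the depletion machinery into a stable line, so that each experiment needs only one transfected plasmid. Use a single construct carrying the membrane FRB anchor and fluorescent FKBP phosphatase, joined by a 2A peptide or IRES, and sort for modest expression. Make it doxycycline inducible if possible, since the enzyme is always active and can lower PIP2 before recruitment. With 2A, put a Lyn anchor first or a CAAX anchor last to preserve targeting.

That takes about four to six weeks, so meanwhile use the same construct transiently with GFP-tagged or IRES-GFP TRPV6. Start with 0.2 µg of channel and 0.6 µg of depletion plasmid per 35 mm dish, record at 24 to 36 hours, and choose cells within a fixed brightness range in both colours. If this gives six to eight cells a day, just finish the mutants that way. Even before cloning, you can drop any separate marker plasmid if the other components are tagged.

TRPV6 itself probably contributes to the poor yield, because it is constitutively open and loads cells with calcium. Keep expression low, and try reduced-calcium medium if cells round up. Record monovalent currents in divalent-free solution, with 5 to 10 mM EGTA or BAPTA and about 2 mM MgATP in the pipette to limit inactivation and rundown.

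A mutant that binds PIP2 weakly could lose most of its current before rapamycin and then look insensitive. This doesn't happen with every channel or setup, so compare each mutant's starting pA/pF with active versus dead enzyme, keeping cells with small currents. If it is lower with active enzyme, report that loss, then reduce enzyme expression and recheck.

Once those baselines match, use each cell as its own control. Wait for a steady baseline, apply 100 nM rapamycin, and finish with NMDG to estimate leak. Report fractional inhibition and half-time, with starting pA/pF alongside, since weaker PIP2 binding can itself reduce current. Aim for six to eight cells per mutant across three transfections (ten or more per group to compare baselines), and interleave wild type and dead-enzyme controls. Use a fresh coverslip each time and clean the chamber and lines, because rapamycin carries over.

If you'd rather avoid cloning, or baselines stay suppressed, use the voltage-sensitive phosphatase Dr-VSP plus channel. Steps to +100 mV for a second or two deplete PIP2 reversibly, allowing repeats in each cell.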